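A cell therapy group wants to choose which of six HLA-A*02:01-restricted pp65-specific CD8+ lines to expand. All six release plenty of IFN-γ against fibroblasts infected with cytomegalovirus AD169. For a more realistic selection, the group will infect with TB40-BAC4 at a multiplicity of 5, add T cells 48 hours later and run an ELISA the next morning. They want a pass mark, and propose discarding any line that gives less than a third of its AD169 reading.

That rule could discard six good lines, because every reading may be at background. To see why, build up the measurement from its parts.

A well's IFN-γ is background plus a response that depends on both T cell quality and displayed peptide. Display depends in turn on antigen supply and on how much HLA escapes viral interference. AD169 brings in unusually abundant pp65, which is presented before evasion takes hold. TB40-BAC4 supplies less. It lacks US2, US3 and US6, but its remaining US11 appears sufficient to leave display undetectable at 48 hours, even after IFN-γ pretreatment. As display approaches zero, T cell quality drops out of the reading, and no fraction of the AD169 value makes a useful pass mark.

You must therefore establish presentation before ranking.

1. Choose fibroblasts carrying HLA-A*02:01 and HLA-C*07:02. HLA-C*07:01 will not serve.
2. Test each T cell line on uninfected (U), peptide-loaded (P) and infected (I) targets, running both strains.
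3. Measure TB40-BAC4 supernatants undiluted, and titrate only positive controls.
4. Subtract background to get I − U, then divide by the response available when peptide is supplied: R = (I − U) / (P − U).
5. Test the same infected cells with an HLA-C*07:02-restricted IE-1 clone, since that allotype largely resists US11. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection, washing before co-culture.
6. If R is near zero while the peptide and HLA-C controls work, infer poor pp65 presentation and reject no line on that basis. If both specificities respond only to peptide, check infection by IE-1 staining.

The evidence for this loss is narrow, its mechanism is inferred, and laboratories report mixed results. Clinical-like strains can stimulate engineered pp65-specific cells present from infection onward, for example. Vary timing, dose and effectors separately with one stock, and set the pass mark only in conditions that give a measurable response.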